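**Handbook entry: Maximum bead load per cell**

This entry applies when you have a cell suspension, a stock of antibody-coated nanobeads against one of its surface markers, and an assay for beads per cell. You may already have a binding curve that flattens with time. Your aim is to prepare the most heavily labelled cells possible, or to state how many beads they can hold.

1. Incubate cells with excess beads for 30 minutes at 4°C. Treat this load as provisional, because it may be only half of capacity.
2. Pellet, discard the supernatant and repeat with fresh beads. Leftover beads, however plentiful, may be poor binders, although this explanation remains unconfirmed.
3. Measure twice-washed samples each round alongside antigen-negative cells, because nonspecific binding also builds up.
4. Plan on three rounds, but report capacity only once another adds nothing, since a flat curve within one suspension cannot establish that the surface is full.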